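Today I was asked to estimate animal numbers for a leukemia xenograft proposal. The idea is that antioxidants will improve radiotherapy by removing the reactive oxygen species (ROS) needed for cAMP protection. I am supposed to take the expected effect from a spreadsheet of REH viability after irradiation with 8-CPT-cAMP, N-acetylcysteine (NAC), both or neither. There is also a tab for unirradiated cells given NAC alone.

Before calculating power, I need to know that this effect means what the proposal says. The condition I need most is missing: both compounds without radiation. NAC and 8-CPT-cAMP together are lethal to these cells. With 100 μM agonist, I should expect about a third or more to die at 10 mM NAC, and most at 30 mm. The NAC-only tab cannot reveal that.

So I could end up sizing an animal experiment around a drug interaction. Showing that NAC lowered ROS wouldn't reassure me, as ascorbate scavenges without this apoptosis. I can't subtract the toxicity away, and lower NAC doses aren't known to avoid it. I'll request replacement data.

1. We test vehicle, ascorbate, agonist and their combination without radiation. If the combination is clearly more lethal than either component, we stop and find another scavenger.
2. We seed 4 × 10⁵ cells/mL, give 100 μM ascorbate for an hour, add 100 μM 8-CPT-cAMP, and deliver 10 Gy after 45 minutes. Every treatment keeps an unirradiated twin.
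3. We measure CellROX Green two hours after irradiation. Our control is 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate, but I also need to see suppression of the ROS from our own treatment.
4. We read propidium iodide at 24 hours, and I look at the unirradiated combination before anything else.
5. If it is healthy, I calculate 1 − (irradiated viability / twin viability) for each treatment. The drop caused by the agonist is protection, which I compare with and without ascorbate.

If ROS and protection fall together, I'll seek confirmation with a second compatible scavenger, then propose a pilot, because culture effects won't directly predict effects in mice. Death above radiation alone would make me suspect toxicity again. If ROS falls and protection holds, which is quite plausible, we should rethink the proposal before requesting animals.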